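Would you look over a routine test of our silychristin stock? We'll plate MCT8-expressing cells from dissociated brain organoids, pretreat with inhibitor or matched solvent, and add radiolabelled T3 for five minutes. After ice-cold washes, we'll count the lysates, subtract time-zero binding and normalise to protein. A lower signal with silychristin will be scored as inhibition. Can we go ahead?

Whenever a smaller signal is taken to mean a blocked transporter, I ask what lies between the two. If the signal is a cellular response developing over weeks, its direction may surprise you. In brain organoids, chronic silychristin plus T3 can inexplicably raise T3-responsive transcripts above T3 alone, which is why those experiments are judged by hormone depletion from the medium.

That difficulty requires gene expression to be serving as the evidence for transport. Your counts come from the labelled hormone that the cells take up within minutes, with no transcriptional step involved. You are already measuring hormone handling directly, so go ahead, and read lower counts as reduced uptake.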